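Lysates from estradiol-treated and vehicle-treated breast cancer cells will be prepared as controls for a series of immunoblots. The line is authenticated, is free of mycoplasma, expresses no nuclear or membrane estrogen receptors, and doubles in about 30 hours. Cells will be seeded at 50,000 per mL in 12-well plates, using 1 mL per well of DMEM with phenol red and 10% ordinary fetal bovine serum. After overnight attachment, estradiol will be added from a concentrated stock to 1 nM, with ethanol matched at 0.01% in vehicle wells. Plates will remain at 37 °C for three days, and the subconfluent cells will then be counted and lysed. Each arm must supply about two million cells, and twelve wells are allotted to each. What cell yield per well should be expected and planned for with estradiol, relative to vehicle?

Estradiol at 1 nM promotes the growth of breast cancer cells by acting through estrogen receptors, and this line has neither the nuclear nor the membrane forms. Authentication makes it unlikely that a responsive line has been substituted. Effects that need no receptor, such as interference with microtubules, generally require micromolar concentrations, about a thousand times the dose here. There is therefore no evident route to either faster or slower growth.

Phenol red is weakly estrogenic, and ordinary serum supplies estrogens of its own. In a responsive line, these would stimulate the vehicle wells and shrink the difference between arms. Without receptors there is no response for them to mask, so changing to stripped serum and dye-free medium would gain nothing and might slow the cells. Ethanol at 0.01% is far below toxic levels and is the same in both arms.

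The yield then follows from the growth rate. Three days is 2.4 doublings, or a little over fivefold, taking 50,000 cells to about 260,000. If the cells also grow at full speed during overnight attachment, the figure approaches 380,000, but some lag and loss after plating are usual, so the lower number is the better basis for planning. On roughly 3.8 square centimetres, it amounts to about 70,000 cells per square centimetre, consistent with the stated subconfluence, and 1 mL of medium should support that for the period.

Twelve such wells give about 3.2 million cells, whereas the requirement is met at about 170,000 per well. Even a doubling time stretched to 36 hours would give 200,000 per well and 2.4 million per arm. The absolute count is less certain than the ratio between arms, since it depends on plating efficiency, but there is room for ordinary variation.

The estradiol wells should be expected, with high confidence, to yield the same as vehicle, at roughly 260,000 cells each. Twelve wells per arm are enough, and the preparation can go ahead as written.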